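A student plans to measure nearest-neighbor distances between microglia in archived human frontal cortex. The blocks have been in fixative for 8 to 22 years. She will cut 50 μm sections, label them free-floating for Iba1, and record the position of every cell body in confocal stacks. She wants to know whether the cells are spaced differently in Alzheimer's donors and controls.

**What should she check before trusting the distances?**

She should check that cells are clearly labeled in the middle of the stack as well as at its faces. After a single 72-hour incubation, some antibodies stain long-fixed human brain weakly or superficially. If her Iba1 antibody is among them, she will miss cells, and the remaining ones will seem farther apart. Samples also differ in how well they label, which could mimic an effect of disease.

**How should she stain, and what should she do if the result is poor?**

She first exposes sections in PBS to a 30-watt ultraviolet lamp for 18–24 hours to reduce autofluorescence. She then applies primary at its usual dilution for 72 hours at 4 °C, in PBS containing 0.3% Triton X-100 and 2% horse serum, washes, and applies secondary. For many antibodies this is sufficient at 50 μm.

A poor result does not show that the epitope is gone, and rejecting the block could waste a usable donor. She should take another section and follow the first incubation with one or two more, each lasting 72 hours in newly diluted primary at the same strength. The wash and secondary follow the last one. Such rounds improve both the spread and the depth of labeling in this tissue, with no antigen retrieval or clearing.

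**How does she decide whether the longer schedule is worthwhile?**

Each addition costs three days and a dose of antibody, so she tests a poorly labeling block before committing the series. She prepares three neighboring sections, with one round, three rounds and no primary, and views each at the surface and mid-depth without changing confocal settings. If three rounds bring no gain in contrast, she tries retrieval or a different antibody. If microglia are more distinct from their surroundings, she adopts three rounds for the spacing measurements.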